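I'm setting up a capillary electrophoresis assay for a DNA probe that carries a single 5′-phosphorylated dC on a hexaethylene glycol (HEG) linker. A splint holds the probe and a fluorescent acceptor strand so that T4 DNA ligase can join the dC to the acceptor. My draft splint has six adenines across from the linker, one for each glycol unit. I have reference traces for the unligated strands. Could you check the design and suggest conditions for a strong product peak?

Replace the six adenines with two thymidines before you order. The unpaired bases must either fit within the linker's reach or loop out.

HEG extends to 24.5 Å but typically spans 0.79 times that, about 19 Å. Two stacked bases span 18.6 Å, whereas six span about 29 Å. Adenines stack stiffly and can hold the dC away from the junction, while thymidines can bend aside. If you must keep six positions, expect thymidines to give tens of times more product. This explanation is inferred from yields and geometry on one model junction, so try one and three thymidines too.

Start at 20°C with 3.3 µM probe, 4 µM ligase and 1.25 equivalents each of splint and acceptor. Keep ATP at or below 33 µM, because more strands the adenylated intermediate. Sample over six hours, alongside a mismatched splint.

Your labeled acceptor won't reveal that intermediate, so also run a stained denaturing gel. If adenylate accumulates, lower the ATP, check pairing or wait longer. If the probe stays unreacted, revisit the spacer.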